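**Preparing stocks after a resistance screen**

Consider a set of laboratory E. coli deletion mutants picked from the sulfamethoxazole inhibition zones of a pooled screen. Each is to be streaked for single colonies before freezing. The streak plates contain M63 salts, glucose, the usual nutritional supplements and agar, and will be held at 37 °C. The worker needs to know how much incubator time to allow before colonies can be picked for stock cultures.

Allow the usual time for E. coli on this medium, about two days. Sulfonamide-resistant mutants are slow to appear when they must grow inside the drug's inhibition zone, which is why screening plates and retests in that assay are kept for a week. These streak plates, however, contain no sulfonamide. Without the drug, the same mutants grow at normal speed, so extra days would gain nothing. Streak each isolate, incubate as for the parent strain, and pick a well-separated colony to grow up and freeze.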